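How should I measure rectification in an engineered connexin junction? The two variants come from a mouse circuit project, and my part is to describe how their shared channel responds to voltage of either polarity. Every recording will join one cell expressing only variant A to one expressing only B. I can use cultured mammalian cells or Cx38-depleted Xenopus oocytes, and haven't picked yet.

Best answer. Studying a mammalian tool in frog cells invites the question of what will transfer, since hosts can differ in the interactions they allow. An engineered connexin can dock with itself in oocytes though not detectably in mammalian cells, for reasons unknown, so oocytes shouldn't decide selectivity.

For self-docking to affect a recording, though, the same variant must be on both sides of the contact. Yours always has A facing B. Even if A can dock with itself in oocytes, it has no opportunity here.

Use the standard oocyte method. Pair an A cell with a B cell, clamp both at the same potential, and step one in both directions. Measure junctional current in the unstepped cell, and plot initial and steady-state conductance against transjunctional voltage.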